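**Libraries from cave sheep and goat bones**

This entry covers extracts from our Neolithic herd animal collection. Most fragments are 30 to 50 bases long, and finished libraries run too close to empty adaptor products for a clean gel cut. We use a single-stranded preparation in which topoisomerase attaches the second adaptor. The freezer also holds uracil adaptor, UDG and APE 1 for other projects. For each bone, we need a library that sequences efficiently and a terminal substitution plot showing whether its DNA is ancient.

**Use the dSpacer adaptor and keep UDG out of these libraries.** Digesting uracil-containing dimers also attacks deaminated cytosines in bone DNA. This can erase the 3′ C-to-T signal while leaving 5′ damage, yield, insert size and mapping rate looking ordinary.

1. **Select the correct first adaptor.** It is short and 5′-phosphorylated, with a dSpacer instead of uracil near its 5′ end. This stable abasic analogue holds dimers down without digestion. Use HPLC-purified stock, as unphosphorylated impurities are a likely source of dimers.
2. **Set up a blank and an input dilution series.** The spacer is less effective than digestion at very low input, so you need to know where dimers start to appear.
3. **Ligate the adaptor and copy with Taq.** The polymerase must tolerate uracil to copy damaged molecules.
4. **Attach the second adaptor and purify.** This adaptor joins the original strand. The copy stays incomplete until fill-in, so having made it does not make digestion safe.
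5. **Assemble the PCR without UDG or APE 1.** Use a uracil-tolerant polymerase. APE 1 is reported to be dispensable with dSpacer, but the reason is unknown, so check the blank for dimers.
6. **Incubate at 72°C for five minutes, then denature and cycle.** The nick must be filled before the strands separate.
7. **Run shallow sequencing and plot the two ends independently.** C-to-T should climb toward both. A 3′ G-to-A rise is a feature of double-stranded preparations and is not expected here.
8. **Remake any UDG-treated library that shows only 5′ damage.** Use the same extract without UDG before rejecting the bone, because the preparation may be responsible.

Support for this guidance is narrow and comes from one topoisomerase protocol. A method that gives the copy both adaptors before digestion may retain the signal, but compare digested and undigested aliquots before adopting it.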